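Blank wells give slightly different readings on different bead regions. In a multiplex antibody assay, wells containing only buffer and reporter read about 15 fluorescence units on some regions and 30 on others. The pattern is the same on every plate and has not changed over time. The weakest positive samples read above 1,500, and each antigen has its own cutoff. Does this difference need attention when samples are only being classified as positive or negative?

No, this difference needs no attention for positive or negative classification. Bead regions contain different amounts of their identifying dyes and carry different antigens, so they commonly differ a little in background fluorescence and in how much reporter sticks to them. Readings of 15 and 30 are both low, and a pattern that holds across plates and over time is what you would expect from a healthy assay.

The gap of 15 units is only about 1% of your weakest positive signal, and that signal is at least 50 times the higher blank. Because each antigen has its own cutoff, any constant offset for its region is already accounted for. There is no reason to recouple beads, change regions or adjust the washes.

Just keep treating the samples the same way as the data used to set the cutoffs. If those were based on raw median fluorescence, use raw values, and if they were blank-subtracted, subtract each region's own blank. Buffer wells do not show nonspecific binding from serum, so your negative control serum remains the better guide to how true negatives behave.

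Carry on as you are, recording the blanks with your usual plate controls. They would only deserve another look if one climbed well outside its usual range, for example after a new bead or reporter lot, or if the negative control began drifting toward its cutoff.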